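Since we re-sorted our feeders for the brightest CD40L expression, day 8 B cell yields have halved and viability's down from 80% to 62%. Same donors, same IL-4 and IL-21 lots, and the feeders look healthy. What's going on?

Most likely you've overshot the useful CD40L dose for a culture containing IL-4. Alongside IL-21, IL-4 can reduce viability and yield, and high CD40L per feeder makes that worse. The same feeders may work well without IL-4, though this needs checking with your line. Strong stimulation can also drive a faster early burst that exhausts the medium, so that by day 8 you're counting a culture past its peak. Earlier yellowing would point that way.

The next possibility is that the sort selected a subpopulation that supports B cells poorly or escapes your growth arrest and competes for medium. Mycoplasma picked up during sorting is also worth a PCR now, since infected feeders can look perfectly healthy.

I'd thaw the pre-sort feeders and compare them with the sorted line at your usual density, each with and without IL-4, using two donors. Also run the sorted cells at a half, a quarter and an eighth of that number, topping up with CD40L-negative parental cells if you have them. Count live CD19 cells on days 4, 6 and 8, with CD27 and CD38 to follow differentiation. Give duplicate wells a split into fresh medium and cytokines on day 4, and include feeder-only wells to check the arrest.

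If omitting IL-4 rescues the cultures and you only need cell numbers, leave it out. If you need IgE switching, use plenty of dimmer feeders and give IL-4 only at seeding, titrating from 0.1 ng/mL. If fewer bright feeders restore yield and viability, adopt that ratio, but dilution may not help because each contact is just as strong. If the cultures lead early and splitting prevents the crash, seed fewer B cells or feed every two to three days. If the feeder-only wells keep growing, re-titrate the irradiation or mitomycin C. If only the old feeders work even without IL-4, suspect a poor subline.

Meanwhile, run anything important on the pre-sort stock, and bank more before it runs low. If none remains and the sorted line is mycoplasma-free, re-sort for a broad gate close to the old brightness, or use titrated soluble multimeric CD40L. Once it works, record the feeders' staining against calibration beads so that future sorts have a level to match.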